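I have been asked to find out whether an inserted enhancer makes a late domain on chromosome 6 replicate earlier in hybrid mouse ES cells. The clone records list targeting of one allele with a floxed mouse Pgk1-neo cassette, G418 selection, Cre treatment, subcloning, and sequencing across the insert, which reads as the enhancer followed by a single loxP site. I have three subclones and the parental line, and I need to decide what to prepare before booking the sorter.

The routine is to select with mouse Pgk1 and credit any timing change to the insert, and its flaw is that this promoter can advance a late domain by itself. That matters when the cassette is still in the genome during the measurement. For such a line I would want human PGK driving a short, terminated transcript, along with a cassette-only control.

These subclones have been through Cre, though, and the sequence shows only the enhancer and one loxP site. The marker's promoter is gone, so its species gives me no reason to rebuild anything.

I will run ordinary Repli-seq on the three subclones and on replicate parental cultures. For each allele I will calculate log2(early/late) in 50-kb bins. Because homologs can differ naturally, I will take the edited allele minus its homolog and then subtract the same difference in the parent. I will test single bins and the domain average. A positive shift beyond replicate variation can be read as an advance caused by the insert. I can book the sorter now.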